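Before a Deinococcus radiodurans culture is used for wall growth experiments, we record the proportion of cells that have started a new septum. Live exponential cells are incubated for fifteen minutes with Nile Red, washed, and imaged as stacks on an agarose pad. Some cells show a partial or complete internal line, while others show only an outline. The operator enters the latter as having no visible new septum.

The stain here is Nile Red, which crosses membranes and reveals all septa. Growing septa go unseen in this species when a BADA pulse supplies the only signal. That does not apply to these images, so score them as they appear.

1. Look through each cell's entire stack, because ingrowth may lie outside the middle plane.
2. Count cells with a new internal line as septating and the others as negative, since the dye reaches their interiors too.
3. Divide the septating count by all cells scored to obtain the proportion for the log.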